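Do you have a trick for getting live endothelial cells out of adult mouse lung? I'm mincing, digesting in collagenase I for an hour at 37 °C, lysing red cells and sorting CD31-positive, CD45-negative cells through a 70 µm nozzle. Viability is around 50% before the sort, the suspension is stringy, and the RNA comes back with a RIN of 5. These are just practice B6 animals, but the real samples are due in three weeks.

Add DNase I and shorten the digest. The strings are DNA from dead cells, which traps live ones, and an hour of digestion plus lysis and a narrow nozzle is hard on endothelium.

1. Perfuse through the right ventricle with 10 mL cold PBS until the lungs whiten, so you can skip lysis or limit it to one minute.
2. Mince with sharp scissors and digest in 5 mL of 2 mg/mL collagenase I with 100 µg/mL DNase I in HBSS containing calcium and magnesium. Rock for 30 minutes at 37 °C.
3. Triturate gently with a wide-bore tip, add cold buffer with 2% FBS, strain at 70 µm and spin at 300 g for five minutes.
4. Stain on ice with Fc block and a viability dye. Add 2 mM EDTA only after digestion, since it inhibits both enzymes.
5. Use a 100 µm nozzle at about 20 psi, collecting directly into TRIzol LS or RLT Plus without overdiluting it.

On your next practice mouse, compare 20, 30 and 45 minute digests, aiming for over 80% viability and a RIN above 7. Extract some presort cells too, since good RNA there points to damage during sorting or collection. If viability stays low, try another collagenase lot or Liberase TM. If sorting is the problem, use magnetic CD45 depletion followed by CD31 selection.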